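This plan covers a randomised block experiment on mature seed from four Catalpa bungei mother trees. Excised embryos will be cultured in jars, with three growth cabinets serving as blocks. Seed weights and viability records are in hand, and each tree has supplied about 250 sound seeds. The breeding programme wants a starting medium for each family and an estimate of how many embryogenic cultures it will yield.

Most people would begin with a 2,4-D series containing little cytokinin, rank treatments by total callus and keep yellow, friable pieces. With these embryos, that medium tends to give brown callus that dies on subculture. We will keep cytokinin dominant and retain green, compact callus, which produces embryogenic tissue only after further transfers.

1. Prepare full-strength MS with 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel at pH 5.6–5.8. Compare 1.0, 1.5 and 2.0 mg/L benzyladenine (BA), assigning about 27 embryos per family to each dose in each cabinet.

2. Plate embryos whole in darkness at 25°C. When cotyledons, hypocotyl and plumule emerge, culture them separately on the same medium. Subculture every three weeks.

3. Score green, yellow and brown callus separately at 20 days. Compare green callus proportions within families, allowing for cabinet. Break near ties by choosing less browning, which will probably favour 1.5 over 2.0 mg/L BA.

4. Transfer green, compact callus to DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA, under 16-hour days at about 50 µmol/m²/s. Do not reduce the NAA. Record the proportion forming yellow-green compact callus.

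5. Move that tissue to 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, and score embryogenic callus after 20 days. Ordinary MS is acceptable, but tissue left on DKW is unlikely to convert.

6. Multiply the three stage proportions to estimate yield, ignoring callus division. Planning values of one half, one half and one sixth imply about four embryogenic calli per hundred explants.

Support for these recipes is limited to one genotype, so each family's choice remains provisional until embryos appear. Our design cannot establish whether 2,4-D would work with more cytokinin, or whether yellow callus has value.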